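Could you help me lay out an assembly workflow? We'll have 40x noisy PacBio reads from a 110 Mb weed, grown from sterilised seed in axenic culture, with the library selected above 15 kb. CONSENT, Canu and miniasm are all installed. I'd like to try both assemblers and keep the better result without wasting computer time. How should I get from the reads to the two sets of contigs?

Most people would start by worrying about microbial contamination, but your axenic plants make that a minor concern.

I'd think harder about where your workflow branches. Whenever two analyses seem to need the same preparation, it's tempting to do it once for both. Yet a method's later steps may depend on the particular way its own first step treats the data, so a shared preparation can handicap one branch.

For you, the tempting economy is to run CONSENT once and turn off correction in Canu. Canu would then look hopeless, and you might throw away your better option. The suspected reason, still untested, is that errors surviving CONSENT fail Canu's stricter filters.

With genomes around your size, that shortcut can make NGA50 some 13 to 30 times smaller and cost a third of the assembly, however well miniasm handles those reads. Branch at the raw reads instead, and make three assemblies. Let Canu correct, trim and assemble for itself. Run CONSENT and then miniasm. Finally, run miniasm on raw reads and polish the contigs, since correcting beforehand sometimes fragments miniasm assemblies too. Don't omit that polishing, or the contigs will retain the read errors.

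Use your full, real dataset, because a small genome can conceal the incompatibility and simulated reads can flatter Canu. Then choose on contiguity and base accuracy, plus misassemblies if you have a reference, making sure that the total length and the sum of contigs over 50 kb are both near 110 Mb.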